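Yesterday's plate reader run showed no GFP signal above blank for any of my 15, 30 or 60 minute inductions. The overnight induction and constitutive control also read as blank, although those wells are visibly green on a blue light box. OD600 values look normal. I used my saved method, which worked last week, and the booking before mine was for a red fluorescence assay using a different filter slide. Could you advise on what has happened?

Most likely the red filter slide was still in the reader. Your visibly green controls show that GFP is present, and some readers run a saved method without checking which filters are fitted.

- Refit the GFP slide, with roughly 485 nm excitation and 520 nm emission, and check that the software's filter positions match.
- Read the constitutive control and a blank. If they still match, check the gain, top or bottom optics and any dichroic, then ask the instrument's manager to test it with fluorescein.

Yesterday's fluorescence values can't be rescued, but the OD600 data should be fine. If you kept the plate, rereading it will show whether induction worked. Repeat the short inductions for quantitative results, since GFP will have continued to mature and possibly accumulate.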